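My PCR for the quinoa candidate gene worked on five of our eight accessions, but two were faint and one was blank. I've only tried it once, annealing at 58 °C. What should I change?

I'd first repeat the three awkward accessions with diluted DNA and a slightly lower annealing temperature. Five successes show that the PCR basically works, so the likeliest problem is the template, followed by primer mismatches. A single blank could also be a pipetting miss.

Run each of the three undiluted and at 1:10, at both 58 and 55 °C, for 35 cycles. Include a good accession and a water control, and test the same DNAs with any primer pair you trust.

If dilution helps, you have inhibitors, such as polysaccharides or phenolics from the leaves. Keep using the dilution, and add BSA at about 0.4 µg/µL if needed. If the trusted primers also do poorly at both dilutions, check DNA quantity and integrity. Aim for 10 to 50 ng per reaction, and re-extract from young leaves if necessary.

If the trusted primers work but your target stays weak, or improves only at 55 °C, suspect variation under a primer. Design a new pair in conserved exons, and try that before concluding that the blank accession has a deletion.

Quinoa is allotetraploid, so check the primers against both subgenomes and sequence any rescued band, since cooler annealing can bring up the other copy.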